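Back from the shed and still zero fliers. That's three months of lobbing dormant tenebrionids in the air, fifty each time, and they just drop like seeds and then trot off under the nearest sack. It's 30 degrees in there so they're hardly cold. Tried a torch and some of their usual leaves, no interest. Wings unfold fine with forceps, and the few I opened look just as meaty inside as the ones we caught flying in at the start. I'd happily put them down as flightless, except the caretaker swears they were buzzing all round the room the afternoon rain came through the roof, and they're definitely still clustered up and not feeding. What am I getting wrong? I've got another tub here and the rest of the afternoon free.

You're probably missing the trigger, which I'd bet is water. Some dormant tenebrionids ignore tossing, light and food but fly to escape wetness. Good wings, full muscles and the caretaker's sighting all fit.

1. Stand an earthen tile in a tray, clear of the sides, and half cover it with ambient-temperature water, so they can't walk away. Put it in a mesh cage in the shed.

2. Place about twenty on the wet, exposed top. Keep another twenty dry and well away.

3. Count take-offs for up to an hour, recording any that enter the water separately. Toss the dry lot and compare.

4. If the tile works, put the dry group on it to confirm, and use it monthly with a fixed cutoff beyond your slowest take-off. Non-fliers may still be capable.

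It may not suit every species. If nothing flies, spray a cluster with rainwater, dim the shed, wet some sacking for the smell of rain, and watch through dusk. Failing that, be there for the next storm, and ask the caretaker to catch some fliers to confirm the species.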